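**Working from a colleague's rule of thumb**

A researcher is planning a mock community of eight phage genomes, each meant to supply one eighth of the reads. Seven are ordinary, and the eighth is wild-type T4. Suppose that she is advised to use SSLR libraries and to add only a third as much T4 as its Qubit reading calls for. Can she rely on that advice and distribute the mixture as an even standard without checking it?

She can rely on the choice of library, but the factor of three needs checking.

Single-stranded ligation methods such as SSLR preserve T4, whose cytosines are hydroxymethylated and glucosylated, whereas multiple displacement amplification reduces it to a trace. The direction of the advice is also right. With ligation, T4 claims between about two and three and a half times the portion that Qubit assigns it, so equal Qubit masses will not give equal reads.

The size of that excess varies, however, and is greatest when T4 is scarce. Dividing by three treats it as a fixed measurement error. The modified bases probably do make Qubit read low by obstructing the dye, but this explanation remains unconfirmed, and shearing or ligation may contribute. Substituting NanoDrop concentrations offers no assurance of an even mixture either.

She should proceed as follows.

1. She gives the T4 stock and unmodified lambda DNA an identical RNase digestion and cleanup, so that contamination does not confuse the comparison.
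2. She measures both by NanoDrop and Qubit and calculates the NanoDrop-to-Qubit ratio for each.
3. If T4's ratio still stands well above lambda's, she takes their quotient as a tentative factor k, keeping k = 1 for the other seven genomes.
4. She estimates each share as k times Qubit mass, divided by the sum of those products. If k were 2.8, using 14 ng of every genome would give T4 39.2/137.2, or about 29%. Reducing T4 to 5 ng would bring the estimate to 14/112, or 12.5%.
5. She sequences an aliquot, because a twofold miss would put T4 anywhere from about 6% to 25%. If only T4 is out of line, she revisits its quantification and input before suspecting the library.

She should use SSLR, set the first mixture with her own stock's factor, and distribute it labeled with the read shares she measures.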